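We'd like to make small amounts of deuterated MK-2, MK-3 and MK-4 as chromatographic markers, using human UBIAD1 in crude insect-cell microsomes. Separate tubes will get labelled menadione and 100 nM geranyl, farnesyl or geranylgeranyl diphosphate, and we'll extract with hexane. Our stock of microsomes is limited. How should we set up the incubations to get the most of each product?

Because one catalyst is doing three jobs, it would be natural to prepare a single mix from a recipe for related enzymes. But an optimum belongs to a particular reaction. Change the substrate, and an ingredient that raised the yield may start to lower it.

The recipes you'll find for UbiA-family enzymes generally include millimolar magnesium. Used throughout, it could give you good yields of the two shorter markers while wasting microsomes on the third. In this kind of preparation, MK-2 and MK-3 formation can rise with added magnesium up to 30 mM, whereas MK-4 formation is highest without any. Experience varies from lab to lab, so spend a little material on a pilot.

Use 1 mL reactions containing 5 µg of microsomal protein, 100 nM labelled menadione, your donor, 1 mM DTT and 100 mM Tris-HCl at pH 8.5. For each donor, set up tubes with 0, 0.1, 1, 10 and 30 mM added MgCl₂, and incubate for three hours at 37 °C. Check the pH optimum too, as it can differ between preparations. Then make each marker by pooling repeats of its best reaction. You will probably end up with magnesium-rich buffers for MK-2 and MK-3, and an unsupplemented one for MK-4.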